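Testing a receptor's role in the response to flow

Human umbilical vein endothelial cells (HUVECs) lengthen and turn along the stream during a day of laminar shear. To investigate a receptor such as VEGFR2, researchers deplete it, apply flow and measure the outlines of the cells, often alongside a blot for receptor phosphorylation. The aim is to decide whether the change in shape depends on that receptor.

The answer can depend on the basal medium, so one negative result is insufficient. HUVECs need VEGFR2 for normal alignment and elongation in M199, whether or not growth supplements are present. In EBM-2 containing 2% serum they do not, although flow still phosphorylates it. Tie-2 is needed in both and provides a positive control. Transfer depleted and control cells into each medium four hours before flow, hold serum, shear and donor constant, and test for an interaction between medium and depletion. This also checks an effect that has yet to be widely replicated.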